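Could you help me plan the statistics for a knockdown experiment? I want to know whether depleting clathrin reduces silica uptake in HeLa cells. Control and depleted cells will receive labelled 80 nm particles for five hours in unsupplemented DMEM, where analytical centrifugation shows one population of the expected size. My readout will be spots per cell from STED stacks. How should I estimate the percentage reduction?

Secure countable images first by exposing both groups in DMEM with 10% fetal bovine serum. Centrifugation cannot reveal what happens at membranes, where serum-free silica can gather into micrometre-wide clumps. Those overload the detector and cannot be segmented, leaving no valid counts to compare. Dimming the laser just loses individual particles.

Image a trial coverslip from each group, and reduce the shared dose if either shows clumps. Once spots are distinct, calculate 100 × (1 − depleted mean/control mean) for each independent experiment. Report this as the reduction in internalised objects with serum present.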